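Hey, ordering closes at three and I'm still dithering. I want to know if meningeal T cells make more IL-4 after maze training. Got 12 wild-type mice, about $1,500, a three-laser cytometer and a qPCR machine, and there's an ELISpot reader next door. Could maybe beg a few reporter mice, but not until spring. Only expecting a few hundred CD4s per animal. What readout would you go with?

I'd go with qPCR for Il4 on whole dura, comparing six trained mice with six controls. It fits your budget and captures the response without digestion or restimulation. The catch is that it won't identify the source, since ILC2s, mast cells and basophils can also make IL-4. With a few hundred CD4s, though, intracellular staining might give you only a handful of positive events, and ELISpot would probably give similarly few spots.

Before three, order a low-input RNA kit with DNase, reverse transcription reagents, probe master mix and predesigned exon-spanning assays for Il4, Cd3e and two reference genes, such as Hprt and Ppia. That should roughly fit, but check the total, and add preamplification mix if there's room. Cd3e will help show whether a rise comes with more T cells.

Give the controls matched handling and maze exposure without the learning task, and alternate groups at harvest. Pick one interval after the last session, with two to four hours being a reasonable guess. Perfuse with cold PBS, homogenize each dura straight into lysis buffer and elute in about 14 µL. Run Il4 in triplicate with no-RT controls and stimulated splenocyte cDNA as a positive control.

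Try a spare dura before committing your twelve, because Il4 may sit near the detection limit. If Cts are around 35 or replicates drop out, use more cDNA or 10 to 14 cycles of targeted preamplification. With six per group, only a fairly large change will be convincing.

If you must attribute the signal to T cells now, ELISpot on sorted, stimulated CD4s is the better alternative, but pooling would leave you about two replicates per group, and it measures capacity to secrete. Otherwise, request the reporters today for spring. Ask for KN2, which reports recent IL-4 protein production, whereas 4get marks cells competent to make it.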